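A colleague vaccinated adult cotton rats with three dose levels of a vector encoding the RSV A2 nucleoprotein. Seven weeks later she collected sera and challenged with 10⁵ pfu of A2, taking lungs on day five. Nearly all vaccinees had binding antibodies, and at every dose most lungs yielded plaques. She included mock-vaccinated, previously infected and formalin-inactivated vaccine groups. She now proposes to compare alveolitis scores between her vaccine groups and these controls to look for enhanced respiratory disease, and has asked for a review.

Her design is suitable, and she should go ahead with the comparison.

The thing to check in such an experiment is whether vaccine-induced antibodies and replicating lung virus ever occur in the same animal. With a potent prefusion F vector and a matched challenge, they seldom do, because almost every animal that seroconverts is protected. That situation calls for a subgroup B challenge combined with vaccine doses at the edge of seroconversion. Here, however, nearly all vaccinees have antibodies and most have culturable lung virus. She already has the animals she needs, so there is no reason to change the strain or search for a lower dose.

The analysis should proceed as follows.

1. Link each animal's prechallenge serology to its lung titer and its alveolitis score, with the slides read blind. Either binding or neutralizing antibodies count as seropositivity, so her binding assay is sufficient.

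2. Confirm that the formalin-inactivated vaccine produced significantly more alveolitis than both mock vaccination and prior infection. Without that separation, low scores for her candidate would mean little.

3. Compare the seropositive, infected vaccinees, who make up most of each dose group, with all three controls. Report any rise above the negative controls, even if it remains far below the positive control.

4. Show any seronegative infected animals and any seropositive protected animals separately, against the same controls, and say where there are too few to judge. The protected animals are worth keeping, since enhanced pathology can occur without culturable virus.

Her conclusion should be limited to this vaccine and these doses in adult cotton rats. A reassuring result would be useful preclinical evidence, although it could not exclude a risk in infants.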